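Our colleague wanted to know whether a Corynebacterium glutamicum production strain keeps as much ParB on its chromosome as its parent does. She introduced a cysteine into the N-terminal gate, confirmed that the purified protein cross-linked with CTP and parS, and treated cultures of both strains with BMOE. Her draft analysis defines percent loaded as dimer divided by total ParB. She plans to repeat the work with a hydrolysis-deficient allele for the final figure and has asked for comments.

The quantity labeled percent loaded measures gate closure, and the purified control cannot show that closure persists in cells. In Bacillus subtilis, normal ParB forms bright foci while giving almost no gate dimer, apparently because much of the localized protein is open. Two strains could therefore look alike on her gel and differ greatly in association.

The planned mutant is no remedy. Such B. subtilis mutants close largely without parS and have altered chromosomal profiles. Her homolog may behave differently, which she can test by comparing cells with and without parS, alongside a C-terminal cysteine control for the chemistry.

For the strain comparison, she should keep normal ParB and perform ChIP-qPCR, preferably with anti-ParB serum. She should measure recovery relative to input at each parS site, its flanks and a distant locus, with a strain lacking parS as baseline. Totals require background-subtracted ChIP-seq signal integrated across entire enriched regions, ideally with a spike-in. She should report relative occupancy and check it against the fraction of fluorescent ParB in foci.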